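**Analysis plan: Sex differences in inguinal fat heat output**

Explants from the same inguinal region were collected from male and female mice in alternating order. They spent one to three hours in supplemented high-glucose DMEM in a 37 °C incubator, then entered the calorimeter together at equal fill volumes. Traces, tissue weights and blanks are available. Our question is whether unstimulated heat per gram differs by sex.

Waiting would be a concern had the tissue been chilled, since hours on ice lower basal heat and brief rewarming cannot be trusted to restore it. These pieces stayed in nutrient medium at body temperature, well inside the six hours over which output remains close to that of fresh tissue. The ordinary analysis therefore applies.

We will discard about 45 minutes of equilibration, subtract blanks and calculate heat per gram over a common interval preceding any plateau. Using one mean per mouse, we will report the sex difference and its confidence interval without a storage correction.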